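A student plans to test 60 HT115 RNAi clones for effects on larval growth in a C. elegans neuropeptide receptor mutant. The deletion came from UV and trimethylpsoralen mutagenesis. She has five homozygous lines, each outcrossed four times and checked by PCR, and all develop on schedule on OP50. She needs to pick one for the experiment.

Choose by comparing all five with an independent null on pure empty-vector HT115.

**1. Why are her existing checks insufficient?**

PCR sees only the deletion, and OP50 can leave a background mutation almost invisible. The *chca-1* copper-importer mutation in RB2355 is one example, causing severe delay on HT115 in the absence of RNAi. That lone example does not establish how frequent the problem is.

**2. How should she run the comparison?**

She should raise her lines, the independent null and wild type on each diet, beginning with bleached eggs because even 1% OP50 can obscure the delay. She should time three replicates of over 50 animals to mid-L4, reserving at least five days, and select a line matching the null.

**3. If all five are slow but the independent null is normal, is the receptor responsible?**

Probably not. A neighboring mutation persists with probability (1 − r)^n. For recombination fraction r = 0.05 and n = 4 selected meioses, that is 81% per line. She can screen with the independent null instead.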